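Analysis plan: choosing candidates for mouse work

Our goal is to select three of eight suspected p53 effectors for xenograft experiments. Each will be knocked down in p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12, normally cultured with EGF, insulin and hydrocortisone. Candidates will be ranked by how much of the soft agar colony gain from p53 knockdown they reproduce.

Using mean colony counts, each score will be (candidate − control) / (p53 knockdown − control). The ranking therefore depends on a clear p53 effect. Continuous supplements let controls form many colonies, shrinking the denominator and leaving the scores vulnerable to counting noise.

Our default will be to plate washed cells without EGF, insulin or hydrocortisone, retaining 10% fetal calf serum in the cell layer and adding 500 nM 4-hydroxytamoxifen to the overlay. From day three, the overlay will also contain 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. We will refeed after a week and count at two weeks.

The delay is workable, but its advantage is not established side by side. Because this is a screen, setup will include single batches of control and blot-confirmed p53-knockdown cells, plated in same-day triplicates under both schedules. Failure of both to separate the lines will prompt checks of p53 function, knockdown, induction and viability.

With the reference lines clearly separated under the delay, we will advance the three highest scorers as candidates that limit colony formation after transient supplement withdrawal.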